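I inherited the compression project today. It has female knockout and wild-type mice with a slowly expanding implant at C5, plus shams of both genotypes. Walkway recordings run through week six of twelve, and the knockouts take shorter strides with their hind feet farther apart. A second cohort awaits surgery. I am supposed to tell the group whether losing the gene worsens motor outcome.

First I need to book endpoint swimming and rotarod, and base the motor ranking on those. The knockouts might be more capable yet hurt more, in which case guarding would make the walkway rank them backwards.

Water takes weight off the feet. I'll film at 25–30°C and divide distance by time, discarding pauses and wall contacts. Rotarod waits until week twelve in case practice alters progression: five days of slow, 30-minute sessions, then the mean of three runs accelerating from 3.5 to 35 rpm, stopped at 500 seconds. Each genotype gets compared with its own shams. If those all hit the ceiling, their swim speeds must reveal any inherent difference.

Meanwhile, I need fortnightly pain measurements: three tail flicks, averaged, and ten 0.4 g filament touches per paw after an hour's settling. Cohort two gets baselines, with mice exceeding two withdrawals excluded from pain analyses.

Hypersensitive knockouts that outperform wild types would suggest guarding, whereas losing both performance tests would support weakness. Guarding would remain an inference until I repeated the walkway under non-sedating analgesia.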